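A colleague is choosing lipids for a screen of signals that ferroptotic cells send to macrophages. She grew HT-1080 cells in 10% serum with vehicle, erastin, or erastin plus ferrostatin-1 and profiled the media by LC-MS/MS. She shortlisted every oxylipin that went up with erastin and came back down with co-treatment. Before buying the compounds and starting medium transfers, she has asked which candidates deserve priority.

The shortlist cannot be ranked yet, because two kinds of false candidate pass her filter. Ferrostatin-1 can reduce prostaglandin output in healthy cultures, so a lipid may land at the vehicle level while erastin still raises it by the same factor. Serum also supplies oxylipins that living cells consume. These look elevated when cells die and normal when cells are saved, even if nothing is released. She should rebuild the list before ordering.

1. Run vehicle (V), erastin (I), ferrostatin-1 alone (F), both drugs (IF), and cell-free medium (M) together in independent repeats. Match serum and incubation time, and record cell numbers and death.

2. Estimate basal suppression for each lipid from F/V, checking that F is above the quantification limit. Where suppression is negligible, her reading of the rescue stands.

3. Make the decisive comparison, I/V against IF/F, using the interaction in a two-way ANOVA on log concentrations. Favor lipids whose IF/F is near one and clearly below I/V, and mark those with similar ratios as unresolved. Tabulate confidence intervals and absolute concentrations.

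4. Call a lipid released only if I exceeds both V and M. This could remove much of the list.

5. Confirm the remaining lipids by measuring them after a second inducer, such as RSL3, and in FSP1-overexpressing cells with their own uninduced baseline. Both rescues stop peroxidation along with death, so neither shows that death is required.

6. Before calling any candidate specific to ferroptosis, compare other death pathways using TNF-free triggers, since TNF can raise PGE2 itself.

Priority goes to lipids that pass steps 3 and 4 and hold up in step 5. The transfers should also include medium from cells given only ferrostatin-1, which can by itself enhance stimulated IL-6 secretion from macrophages.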